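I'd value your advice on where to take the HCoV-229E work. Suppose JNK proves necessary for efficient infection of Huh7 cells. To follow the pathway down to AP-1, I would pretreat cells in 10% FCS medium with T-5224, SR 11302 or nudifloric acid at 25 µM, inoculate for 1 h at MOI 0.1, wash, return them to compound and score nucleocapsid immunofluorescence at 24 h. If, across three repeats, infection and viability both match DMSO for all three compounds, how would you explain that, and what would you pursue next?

A null result is informative only if AP-1 was actually inhibited, so I would first consider what the medium and handling do to these compounds. T-5224 and SR 11302 are lipophilic, and albumin and plastic will take up some of each. SR 11302 is also a light-sensitive retinoid. However, both are commonly active in cultured cells around or below your dose, so losses would have to be severe for both to fail. The wash should matter little because you restore compound afterwards. Nudifloric acid is a less convincing AP-1 probe, so its null adds little.

The other concern is coverage. T-5224 targets DNA binding by Fos-containing dimers, and SR 11302 acts indirectly, so some Jun/ATF2 activity could survive. That leaves a gap, but explaining everything this way requires the virus to depend specifically on the spared complexes. Saturation of the readout is unlikely if JNK inhibition reduces staining under the same conditions.

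My reading would be that JNK supports infection largely independently of AP-1 transcription. That is quite plausible for a cytoplasmic virus, since JNK has many substrates beyond transcription factors. I would confirm it once with an AP-1 reporter or target transcript in the same 10% FCS medium, including a JNK inhibitor for comparison. Phospho-c-Jun would not serve, because these compounds act downstream of it. I would then pursue JNK substrates, starting with the heavily phosphorylated nucleocapsid protein. Use Phos-tag gels or phosphoproteomics after a brief JNK inhibitor treatment of established infection, normalise to total nucleocapsid, and follow candidate sites with a purified kinase assay.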